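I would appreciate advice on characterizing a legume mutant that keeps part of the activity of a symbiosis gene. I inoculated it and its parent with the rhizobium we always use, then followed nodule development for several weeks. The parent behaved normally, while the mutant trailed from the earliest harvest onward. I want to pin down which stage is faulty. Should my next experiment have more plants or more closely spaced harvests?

Spend the extra plants on a second rhizobium, one highly compatible with your host. With a less suitable partner, a partly functional gene may appear to fail at the outset, masking its later roles. The parent can keep normal timing regardless, and neither extra replicates nor extra harvests would reveal the problem.

If you don't know which strain is best, grow the parent with several under low nitrogen and pick the one producing the heaviest dry shoots.

Apply that strain and your usual one separately to both genotypes, on the same day and at the same density. Add a null mutant if you have one. Check infection at roughly day 3, then count primordia, white nodules and pink nodules at roughly days 4, 10 and 18, adapting to your species. Follow up with fixation assays and sections.

Test whether the mutant's shortfall relative to its parent depends on the inoculum. Ascribe persistent defects to the allele under your conditions, and describe shifting ones as strain-dependent. How widespread such shifts are remains unknown, so this comparison is your check.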